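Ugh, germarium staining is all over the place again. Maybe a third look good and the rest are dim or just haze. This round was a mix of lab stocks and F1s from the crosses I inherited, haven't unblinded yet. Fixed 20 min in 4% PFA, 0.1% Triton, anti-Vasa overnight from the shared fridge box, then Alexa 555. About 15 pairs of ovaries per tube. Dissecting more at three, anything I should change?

For three o'clock, I'd put only five or six pairs in each tube, open the ovaries up, and add a tube of young, yeast-fed wild type as a known positive. Crowding and poor access are the likeliest technical problems. But if those F1s are interspecies or dysgenic hybrids, many may have few or no germ cells, and haze is just what a good Vasa stain would show.

Before dissecting, spend ten minutes on the old slides in DAPI. Dark egg chambers with obvious nurse cell nuclei mean the stain missed germ cells, whereas tiny ovaries without chambers suggest real loss. Bright outer ovarioles with dim inner ones point to penetration. You can also ask a labmate with the key whether the bad samples are mostly F1s, without telling you which is which. Bad melanogaster stocks would point to technique.

Today, comb the ovariole tips apart to loosen the sheath, and get them into fix within 15 minutes. Keep the 20 minute fixation, but use fresh PFA, at least 500 µl, on a nutator. Raise the Triton to 0.3%, permeabilize for 30 minutes and block for an hour in 5% serum. Rock overnight at 4°C in about 300 µl of primary, and wash four times for 15 minutes after each antibody. Add Traffic jam or Hts (1B1) in another channel if you have a compatible one, since a crisp co-stain shows that antibodies got in.

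The shared antibody is the other suspect, especially if whole tubes fail together. Check its host and whether everyone is using the same tube. The common DSHB anti-Vasa is a rat IgM, so it needs a secondary that recognizes IgM. It also misses simulans Vasa, which may be the only form in melanogaster x simulans F1 germaria, so if your crosses involve simulans, use a polyclonal that stains both species. Spin both primary and secondary for five minutes, and split your wild type between the fridge stock and a fresh aliquot. If only the fresh one works, replace the stock. If both stay dim with a good co-stain, try a new secondary or a different anti-Vasa.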